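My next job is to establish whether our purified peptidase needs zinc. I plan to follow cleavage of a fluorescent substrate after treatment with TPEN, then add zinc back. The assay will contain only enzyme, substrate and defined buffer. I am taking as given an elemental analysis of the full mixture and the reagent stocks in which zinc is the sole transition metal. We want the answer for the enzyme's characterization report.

When does zinc rescue mislead? It does so when TPEN can reach another metal. In aerated, zinc-free buffer, TPEN takes Cu(I) from a strong synthetic ligand as oxygen traps it as Cu(II), and preloading with zinc blocks that capture. In copper-loaded fibroblasts, it lowers copper and manganese along with zinc. With cells, I would want a copper-selective chelator beside it.

Here the analysis covers everything going into the well, and zinc is the only transition metal. There is no copper or manganese to remove by any route, so the ordinary design answers the question.

First I will measure the untreated enzyme's initial rate, choosing an amount that gives a linear trace. I will include a blank without enzyme to subtract background cleavage.

Next I will incubate equal portions with vehicle or a range of TPEN concentrations, keeping solvent, pH and temperature matched. I will sample at several times, because a buried zinc ion can be slow to come out. A brief exposure with no effect would tell me little.

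Another portion will get TPEN preloaded with equimolar zinc. If it stays active while free TPEN inhibits, I will know that inhibition needs unoccupied chelator.

Then I will titrate zinc into the inhibited enzyme, up to and slightly beyond the TPEN concentration, and allow time for recovery. I will avoid a large excess, which can itself inhibit peptidases. I will also check that the additions leave the product's fluorescence unchanged, and repeat the series on separate portions of the same preparation.

If TPEN lowers the rate, the zinc-loaded form leaves it alone, and zinc restores it, I will report that this preparation needs zinc for activity. I am going ahead with that design.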